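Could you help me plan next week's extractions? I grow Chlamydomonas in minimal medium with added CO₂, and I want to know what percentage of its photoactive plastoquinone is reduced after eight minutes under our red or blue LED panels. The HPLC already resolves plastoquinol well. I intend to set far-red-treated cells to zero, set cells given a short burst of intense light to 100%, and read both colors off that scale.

Make the reduced fraction of total plastoquinone (PQ) your main result, because your samples may run off that scale. A short burst reduces roughly half of total PQ, whereas minutes of moderate light can reduce about two-thirds. Plastoquinol probably exchanges with stored PQ during the longer exposure.

1. Collect 10–15 million cells on each glass-fiber filter and illuminate them there, using eight minutes for both colors. Grind in dry-ice-cold ethyl acetate with the treatment light still on.
2. For the reduced reference, give 30 seconds of white light at 2,000 µmol photons m⁻² s⁻¹. Check it against cells given 5 µM DBMIB one minute beforehand. Agreement supports saturation of the rapidly accessible pool, but does not limit what eight minutes can do.
3. For the oxidized reference, give ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹, and check it with 20 µM DCMU.
4. Split every extract and reduce one half with 5 mM NaBH₄. Divide the untreated plastoquinol signal by the treated signal to obtain F.
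5. Report F first, with both references and each light's spectrum, intensity and duration.
6. Add the index 100 × (F − F_ox)/(F_red − F_ox). Keep values above 100%, since clipping could erase a real difference between colors. Even lower values are not literal thylakoid percentages. Propagate the reference errors, as the denominator may be only about 0.3.

For an independent check, incubate cells for two hours in darkness. Aerated cells should lie near the oxidized reference and anoxic cells near the reduced one. Avoid validating against the fluorescence parameter qL, which can stay high despite strong PQ reduction.

Exchange has not been observed directly. If either color overshoots, run a time course and track total PQ per cell to look for recruitment or synthesis. Recalibrate whenever the strain or growth conditions change.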